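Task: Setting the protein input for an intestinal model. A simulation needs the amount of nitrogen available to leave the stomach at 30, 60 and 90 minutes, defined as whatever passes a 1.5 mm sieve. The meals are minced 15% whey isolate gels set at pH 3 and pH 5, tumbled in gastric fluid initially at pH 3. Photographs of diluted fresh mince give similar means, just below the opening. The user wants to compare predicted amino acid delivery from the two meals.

Measure the gastric input before running the model. The photographs would give both meals almost the same input, but only the pH 5 gel passes completely. Roughly a fifth of the pH 3 gel's nitrogen remains on the sieve at all three times. An input based on images would therefore overstate its early delivery and hide a difference between the meals.

For each meal and time, sieve duplicate digests, rinse with a fixed small volume of water, and promptly weigh aliquots for nitrogen analysis. Subtract the enzyme-and-fluids blank from total filtrate nitrogen. Divide by the nitrogen in the fresh mince to obtain the passing fraction, then multiply by meal nitrogen to obtain the input. Do not substitute a 120-minute reading, since the shortfall has vanished by then.

If the model also needs hydrolysis, assay free amino groups separately. The pH 3 gel is the more hydrolysed early on, despite its lower passage.

Compare the measured fractions with the image predictions. Wherever they differ, enter the sieve values, and state the digestion method alongside the delivery estimates.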